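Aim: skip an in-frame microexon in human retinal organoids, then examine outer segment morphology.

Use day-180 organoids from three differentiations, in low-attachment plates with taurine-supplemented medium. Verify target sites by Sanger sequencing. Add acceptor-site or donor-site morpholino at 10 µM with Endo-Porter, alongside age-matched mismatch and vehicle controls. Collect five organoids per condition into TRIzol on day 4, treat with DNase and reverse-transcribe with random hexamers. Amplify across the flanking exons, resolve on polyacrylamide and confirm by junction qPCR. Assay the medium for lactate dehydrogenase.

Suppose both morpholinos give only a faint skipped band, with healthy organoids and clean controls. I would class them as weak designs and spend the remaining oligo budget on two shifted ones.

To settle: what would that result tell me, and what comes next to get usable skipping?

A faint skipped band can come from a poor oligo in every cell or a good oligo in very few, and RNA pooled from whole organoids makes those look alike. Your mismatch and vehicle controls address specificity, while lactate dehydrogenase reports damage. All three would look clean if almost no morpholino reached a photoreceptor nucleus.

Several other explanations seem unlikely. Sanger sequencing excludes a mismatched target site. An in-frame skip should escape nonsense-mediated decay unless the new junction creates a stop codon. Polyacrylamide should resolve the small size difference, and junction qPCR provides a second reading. The skipped band itself shows that some morpholino reaches nuclei, so the next question is whether four days lets the effect develop. In dense, largely nondividing tissue, entry and replacement of old message could both be slow, while the oligo persists. How slow is something only measurement reveals, and limited data exist for mature retinal organoids. There, skipping at 10 µM can build for weeks, reaching roughly a third of transcripts by week four after one dose and over half with weekly doses. Those figures are rough, and the cause is unsettled.

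If you follow your plan, you risk discarding two useful oligos. The shifted pair, also harvested on day 4, would probably give the same faint bands. With the budget gone, you might then conclude that this microexon resists skipping, when every sample was simply taken early.

Keep both morpholinos and give four weekly doses at 10 µM. Measure skipping at weeks two and four against age-matched controls, and examine outer segments at week four. Reconsider the designs only if skipping is still weak then.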